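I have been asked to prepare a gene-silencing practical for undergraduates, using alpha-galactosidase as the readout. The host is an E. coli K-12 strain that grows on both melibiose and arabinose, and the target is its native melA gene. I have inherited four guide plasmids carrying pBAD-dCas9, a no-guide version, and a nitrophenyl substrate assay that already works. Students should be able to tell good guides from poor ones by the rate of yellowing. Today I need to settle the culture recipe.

Most people would begin with melibiose to turn on melA and 0.2% arabinose to turn on dCas9. But melA is a catabolite-sensitive sugar-utilization gene, and I would be feeding the cells a competing sugar. That much arabinose can suppress gusA badly. If melA behaves likewise, every tube will be pale, including the matched control, and students will have nothing to rank.

Do I need induction at all? Background expression from pBAD can be enough to silence gusA about a hundredfold, and this class does not require a timed switch. My starting recipe will therefore contain melibiose and no arabinose.

I am extrapolating from another gene, and leak depends on the host and plasmid, so I will rehearse it. I will grow the no-guide strain with and without melibiose, grow the four guide strains with it, and compare rates per OD600. A wide gap between the controls, with at least one guide closing most of it, settles the recipe. If all four disappoint, I will work upward from tiny arabinose additions, discarding any dose that lowers the control's activity.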